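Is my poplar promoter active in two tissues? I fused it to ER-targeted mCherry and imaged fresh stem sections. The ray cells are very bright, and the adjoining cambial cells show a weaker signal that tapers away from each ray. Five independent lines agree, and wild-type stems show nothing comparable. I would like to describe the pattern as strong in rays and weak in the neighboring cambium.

The usual approach counts everything above wild-type background as expression, but that assumes the protein stays put. ER-mCherry constructs can also produce free mCherry, which crosses plasmodesmata and would do so in all five lines. Take thin confocal sections through the dim cells' nuclei, exposing for those cells. A network surrounding a dark nucleus supports expression. Filled nuclei and cytoplasm, beside rays with ER signal, suggest imported protein, though weak expression remains possible. This artifact is known from Arabidopsis roots, so check your boundary with ER-targeted YFP at comparable sensitivity.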